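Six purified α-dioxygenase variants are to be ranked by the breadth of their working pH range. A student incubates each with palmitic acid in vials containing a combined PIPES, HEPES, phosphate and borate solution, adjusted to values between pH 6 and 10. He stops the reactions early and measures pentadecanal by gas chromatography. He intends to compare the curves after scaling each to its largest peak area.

**Could the ranking mislead him?**

Yes. Phosphate and some sulfonate buffers, notably PIPES, can inhibit α-dioxygenases, and every vial contains them. Changing the detector cannot restore lost turnover.

**Does scaling solve this?**

No. Inhibition can change with protonation, altering each curve's width as well as its height.

**What should he run instead?**

He should use individual 0.1 M buffers: acetate for pH 6, Tris–HCl for 7–9 and glycine–NaOH for 9–10. Evidence covers few enzymes, so he should compare buffers at shared pH for every variant. Disagreement there reveals a buffer effect.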